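**Planning replication**

Calipers are meant to tell researchers how large a tumor is. In a mouse's cheek, they also grip the surrounding muscle, and can report a substantial volume where there is hardly any tumor. This inflated baseline makes later growth look smaller, however many readings are averaged. Repetition cannot remove something that every measurement includes.

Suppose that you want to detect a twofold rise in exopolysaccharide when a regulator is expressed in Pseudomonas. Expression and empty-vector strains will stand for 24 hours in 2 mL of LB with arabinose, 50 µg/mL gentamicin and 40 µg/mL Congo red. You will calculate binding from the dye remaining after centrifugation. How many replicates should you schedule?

Settle what the number contains first. All missing dye will be scored as bound, so any other loss adds a bias that survives averaging. Gentamicin can precipitate Congo red, and the centrifuge gathers precipitate with polysaccharide much as calipers gather muscle with tumor. The empty-vector baseline could read high and conceal a true doubling. The size of this error is not well established, and cells may change it, so a blank cannot reliably correct it.

Muscle cannot be left out of a cheek, but gentamicin can be left out of the assay.

1. Grow overnights with gentamicin, then pellet and resuspend in antibiotic-free LB.
2. Inoculate at OD600 0.05, omitting gentamicin from all cultures and from the cell-free and dye-free controls.
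3. Pilot three independent cultures per strain.
4. Plate dispersed endpoint cultures with and without gentamicin, and shorten the incubation if plasmid loss is substantial or unequal.
5. Choose the replicate number from the scatter in this gentamicin-free assay.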